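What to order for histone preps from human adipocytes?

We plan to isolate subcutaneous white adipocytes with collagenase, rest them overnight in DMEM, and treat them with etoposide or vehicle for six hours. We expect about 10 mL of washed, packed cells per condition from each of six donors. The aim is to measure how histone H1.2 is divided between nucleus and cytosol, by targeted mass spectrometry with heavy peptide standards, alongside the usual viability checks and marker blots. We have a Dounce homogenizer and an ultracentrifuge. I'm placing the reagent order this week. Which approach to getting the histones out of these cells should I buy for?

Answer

Start with whether you have enough material, since most of that 10 mL is triglyceride. At roughly half a nanolitre per cell, you have up to twenty million cells and probably micrograms of H1.2. That is ample for targeted MS, even if only a few percent is cytosolic. Similarity between H1 variants is also manageable, since your standards can target distinguishing peptides.

Next is whether H1.2 stays put during lysis. Linker histones bind chromatin less tightly than core histones, and a typical histone kit uses detergent and discards the very supernatant you need. Quick Douncing in low-salt sucrose buffer with magnesium should limit leakage, and your ultracentrifuge can then clear the cytosol.

The harder question is whether equal amounts in the two compartments would give equal signals. Heavy peptides correct nothing that happens before you add them, and these fractions suffer different losses. An adipocyte nucleus lies pressed against the lipid droplet and can float away with it, especially when chilling stiffens the fat. Losing half the nuclei would double your cytosol-to-nucleus ratio while the marker blots looked perfectly clean. Meanwhile, cytosolic H1.2 is a trace protein in millilitres of liquid, where precipitation becomes inefficient. Recovery could improve as its concentration rises, exaggerating an etoposide effect.

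I would buy for detergent-free fractionation followed by 5% perchloric acid extraction of both fractions, which keeps H1 soluble while removing most other protein. Order sucrose, HEPES, magnesium chloride, protease and phosphatase inhibitors, perchloric acid and reversed-phase cartridges, so you can concentrate the extracts without precipitating H1. Homogenize and do the first spin at room temperature, then chill once the fat is off.

Add a fluorescent DNA assay to compare the starting homogenate with each nuclear pellet and correct for missing nuclei, plus a distinguishable intact H1 to spike into both fractions before extraction. I'm fairly confident of the chemistry, while nuclear loss is a risk whose size only your preps will reveal.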